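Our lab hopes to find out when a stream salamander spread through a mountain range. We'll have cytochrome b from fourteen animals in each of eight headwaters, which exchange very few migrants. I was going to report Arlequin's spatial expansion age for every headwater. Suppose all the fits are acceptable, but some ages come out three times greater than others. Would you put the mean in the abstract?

No. Find out first whether those ages refer to different peaks. Strongly structured grey mouse lemur populations with two nonzero mismatch peaks give acceptable fits that account for only one, and their dates vary severalfold as τ takes each site's dominant peak. Salamanders need not do the same, so check directly.

Lay the model curve over the observed pairwise differences for each variable headwater, then for the entire range. Does the range-wide fit leave out a nonzero peak that you can also find within headwaters? If it leaves out none, conventional use of τ stands.

If it does, describe both peaks and assign each headwater's τ to one. Before interpreting them, simulate two consecutive expansions with times drawn from the peaks, sample single demes, and compare visually with the mean and 95% envelope of 1,000 replicates. Resemblance shows that this history is possible, leaving secondary contact open.

Then multiply each peak's position by generation time and divide by twice the per-generation mutation rate of the whole sequence. Put both provisional ages in the abstract, as ranges across headwaters and rates.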